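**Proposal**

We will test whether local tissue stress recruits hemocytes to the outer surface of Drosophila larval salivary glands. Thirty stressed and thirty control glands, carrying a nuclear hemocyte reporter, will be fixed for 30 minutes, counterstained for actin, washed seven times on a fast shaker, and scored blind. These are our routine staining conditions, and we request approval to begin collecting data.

**Review**

I would ask for a pilot first. The objects being counted lie on the outside of something that will be agitated in liquid. Such handling keeps whatever is best anchored, so totals fall and the remainder is unrepresentative. Bacteria that build thick clumps on seedling roots, for instance, can be rated mediocre colonizers because rinsing tears the clumps away.

Here the gland is the root, and I suspect that the shaker could remove enough hemocytes to make stress appear ineffective. Imaginal discs offer a closer guide. On those, rough washing can abolish a recruitment difference, but omitting washes can conceal it under a variable layer of loose cells. Moderate washing can separate the groups, probably because recruits adhere more strongly. Even for discs the results are mixed between labs, and glands may behave differently.

Please mount both groups after zero to five gently rotated 10-minute washes in PBS with 0.1% Tween-20, and after the full routine. Include known recruiting discs as a positive control. Look near three or four washes for low, reproducible control counts while recruits persist. Treat better retention on stressed glands as the candidate signal, and test it on new animals with the washing held constant.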